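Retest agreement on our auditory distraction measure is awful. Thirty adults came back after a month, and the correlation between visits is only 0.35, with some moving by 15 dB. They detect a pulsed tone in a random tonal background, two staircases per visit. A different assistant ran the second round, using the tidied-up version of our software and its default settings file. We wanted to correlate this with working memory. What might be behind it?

I'd suspect the default settings file first, because your second visit may have been a different task. Masker randomization, frequency range, the protected band around the target, component count and level can all move thresholds substantially, and by different amounts in different people. For example, narrowing a sparse masker's range around the target can sharply raise thresholds in people who previously heard it easily, while those already heavily masked may change little. A simple calibration offset wouldn't lower the correlation.

Compare the settings actually used, then generate stimuli from both versions and compare spectrograms and levels. Also correlate the two staircases within each visit, and plot each person's change against their mean.

- If staircases agree within visits but the stimuli differ, restore the original settings and retest about ten people. Don't pool the rounds.
- If staircases disagree within visits, the measure is noisy, which is plausible with only two. Use four to six, each with eight or more reversals, after practice.
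- If the stimuli match and most people improved, learning is likely. Add a familiarization session and a target reminder before each trial.
- If only the second round is erratic, compare the assistants' instructions, feedback and headphone setup, and script them.

Hold off on the working memory analysis. A reliability of 0.35 limits the expected correlation to about 0.6 even with a perfect memory test, although 30 people estimate that reliability only roughly. Aim for 0.8, averaging two sessions if necessary, and plan on at least 85 people to detect an observed correlation of 0.3. From now on, save the settings and software version in every data file.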